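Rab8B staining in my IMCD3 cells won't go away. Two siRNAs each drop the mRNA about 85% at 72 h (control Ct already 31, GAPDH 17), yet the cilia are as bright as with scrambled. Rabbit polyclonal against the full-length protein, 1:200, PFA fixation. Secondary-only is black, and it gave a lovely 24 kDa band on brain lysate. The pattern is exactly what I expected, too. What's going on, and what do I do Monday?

Your antibody is most likely seeing Rab8A. It is over 80% identical to Rab8B, localises to cilia and also runs at 24 kDa, so neither the pattern nor the brain blot distinguishes them, and a polyclonal against the whole protein will probably bind both. A Ct of 31 against GAPDH at 17 also suggests your cells have very little Rab8B to begin with, so even weak cross-reaction could supply the whole signal.

On Monday, transfect scrambled, Rab8A, Rab8B and combined siRNAs. Stain at 72 hours with acetylated tubulin as an independent marker, and measure intensity per cilium at fixed settings, since knockdown may alter ciliation. Meanwhile, run Rab8a qPCR on your existing cDNA, and check the Rab8b primers with brain cDNA and a no-RT control.

If Rab8A siRNA alone removes the signal, cross-reaction is your answer. If only the double does, both probably contribute. If nothing changes despite good knockdown, consider long-lived protein or an unrelated ciliary antigen. Retransfecting and staining at day six tests the first, and a knockout settles the second.

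To follow Rab8B itself, use an antibody against its divergent C-terminal region, or try adsorbing yours against purified Rab8A. Check either against tagged Rab8A and Rab8B, then blot your IMCD3 lysate beside brain, since expression differs between tissues, and repeat the knockdown staining. If Rab8B is undetectable, switch to cells that make it, or express GFP-Rab8B at low levels. Until then, don't report this staining as Rab8B.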